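Dear student,

Anyone analysing exon arrays would assume that subtracting a gene's change from an exon's change leaves only splicing. But when genes are summarised with IterPLIER and exons with PLIER, gene changes are exaggerated, so exons in rising genes falsely look skipped.

Yeast geneticists likewise measure DNA repair against colonies from an uncut plasmid. If that plasmid carries telomere repeats, it can fail in Pif1-deficient cells, probably because the repeats hinder its establishment, and apparent repair is inflated. Both times, the yardstick moves.

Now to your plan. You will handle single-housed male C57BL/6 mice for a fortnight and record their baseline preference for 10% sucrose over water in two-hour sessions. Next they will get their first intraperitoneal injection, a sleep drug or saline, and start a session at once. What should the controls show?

Your score also has a yardstick, total drinking, and whatever enlarges it will shrink the result. The movable part is water. An unfamiliar injection, even of saline, can raise water intake while sucrose barely changes, probably through stress. So expect your controls to lose perhaps twenty points of preference, which could pass for anhedonia.

You can't swap this reference, so steady it. Record three or four uninjected sessions, then inject saline before sessions on consecutive days, up to the drug day. Allow about two weeks, and start only when water intake on injected days is back in its uninjected range.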